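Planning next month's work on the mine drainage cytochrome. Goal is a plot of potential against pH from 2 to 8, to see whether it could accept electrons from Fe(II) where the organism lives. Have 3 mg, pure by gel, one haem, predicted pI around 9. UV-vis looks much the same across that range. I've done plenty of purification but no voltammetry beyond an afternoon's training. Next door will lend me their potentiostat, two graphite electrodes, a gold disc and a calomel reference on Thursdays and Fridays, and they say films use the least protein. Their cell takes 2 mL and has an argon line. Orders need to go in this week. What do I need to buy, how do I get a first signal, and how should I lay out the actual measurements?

Buy alumina polish, fine abrasive paper, sodium sulfate, sulfuric acid, and phosphate, acetate, MES and HEPES buffers. Add platinum wire unless they have a counter electrode, plus mercaptoundecanoic acid, ferrous sulfate and 3.5 kDa dialysis membrane as backups.

Start with polished graphite, ideally edge plane, which binds basic proteins. Record a blank under argon in 20 mM buffer, pH 6. Apply 2 µL of 100 µM protein for five minutes, rinse, and scan from −0.3 to +0.6 V at 20 mV/s. Failing that, try thiol-coated gold, or membrane trapping if films wash off.

Spend week one getting signals, then measure every pH unit on three films with 50 mM sulfate, acid last, rechecking peak areas at pH 6 between. Use fresh films for each acid step, since acid can irreversibly inactivate some adsorbed proteins despite normal solution spectra. If peaks collapse, discard that point and try another surface, or follow reduction by Fe(II) directly by UV-vis.

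Average the peak potentials, add 244 mV for SHE, and compare with iron in acidic sulfate, roughly +0.65 to +0.70 V.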